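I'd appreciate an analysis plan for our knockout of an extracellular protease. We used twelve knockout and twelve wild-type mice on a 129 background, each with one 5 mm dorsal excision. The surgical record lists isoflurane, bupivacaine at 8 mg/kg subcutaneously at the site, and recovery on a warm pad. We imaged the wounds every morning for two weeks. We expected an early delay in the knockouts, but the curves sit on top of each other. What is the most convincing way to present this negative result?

The line that matters in your surgical record is the bupivacaine injected where you cut. Its effect on healing can last for days, covering the very period in which you expected a delay. Wild types can lose their head start, leaving the genotypes indistinguishable, with no change in closure day to warn you. Identical dosing therefore does not make this a secure negative.

Present it as no difference detected under local bupivacaine, explain that the drug could be hiding one, and leave the protease's contribution undecided. The evidence for masking is narrow and not all labs find a delay, so check it as follows.

1. Set up four concurrent arms by randomising knockouts and wild types to your current injection or to saline. This is the essential step. Settle on another analgesic with veterinary staff and use it in every arm, as systemic pain relief may itself alter healing.
2. Convert the measurements to f(t), the fraction of day 0 area remaining. Total [f(t) + f(t+1)]/2 over successive days for the area under the curve, and examine days 0–5 on their own.
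3. With one value per mouse, fit genotype, treatment and their interaction. Report the knockout minus wild-type difference under saline, less that difference under drug, with its confidence interval. Choose group sizes for this contrast from your present variance.
4. See whether drug-treated wild types lag behind saline-treated ones. That lag, together with a narrowed genotype difference, points to masking.
5. Confirm that your 129 wild types express the protease in skin. Repeat on another strain before making a general claim, because expression and knockout effects can depend on background.
6. Should the knockouts prove slower, give them paired wounds and treat one with the protease and one with vehicle to test for rescue.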